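Dissecting out a crab's hormone stores before and after molting is meant to reveal how much hormone it releases. But one hormone sits in small, easily lost regions, and the organs turn fragile around the molt. Torn tissue can masquerade as secretion. More generally, handling can invent a difference whenever one group comes apart more readily.

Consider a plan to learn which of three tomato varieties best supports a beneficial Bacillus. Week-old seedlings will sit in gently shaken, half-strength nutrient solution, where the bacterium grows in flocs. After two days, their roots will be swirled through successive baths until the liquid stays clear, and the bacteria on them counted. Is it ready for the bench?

The baths are this experiment's dissection, and the bacterial coating is its delicate tissue. Floc-forming Bacillus can build a layer thicker than the root and lose most of it in handling. Whether varieties differ in such losses needs checking, but the most hospitable could appear mediocre.

So change the plan first. Chasing clear rinse water strips away more of the colonizers, so stop at two slow dips. Photograph spare roots beforehand and afterwards. Then test spread, giving six colonized seedlings per variety a sterile companion each, in fresh medium, for 48 hours. Count the companions' bacteria, and if a variety sheds heavily but passes bacteria on well, regard its original count as a minimum.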